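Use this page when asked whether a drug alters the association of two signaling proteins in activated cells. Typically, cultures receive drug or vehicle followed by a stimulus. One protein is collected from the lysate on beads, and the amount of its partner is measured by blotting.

Each band reflects resting binding plus whatever stimulation changed, and that history can survive sample processing. Antagonists can therefore increase recovery: CGS9343B spares resting calmodulin–KSR1 binding but stops its rapid loss after EGF. Evidence beyond one overexpressing line is lacking, so test your system.

1. Follow the stimulus alone over time, because it may dismantle the complex.
2. Test drug and vehicle both resting and stimulated, to expose baseline effects.
3. Compare stimulated-minus-resting changes in partner per captured protein. Equal baselines with a drop only in vehicle indicate blocked release.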